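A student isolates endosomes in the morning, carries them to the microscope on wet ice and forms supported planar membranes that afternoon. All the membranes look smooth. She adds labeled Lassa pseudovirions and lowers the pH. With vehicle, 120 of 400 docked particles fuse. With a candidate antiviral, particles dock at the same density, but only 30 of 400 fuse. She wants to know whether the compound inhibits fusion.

**1. Compare the treated sample with its same-day control. How much inhibition is there?**

Fusion efficiency is the number fused divided by the number docked, giving 0.30 for vehicle and 0.075 for the compound. Inhibition is therefore 1 − (0.075 / 0.30), or 75%.

**2. When would docking without fusion point to damaged membranes, and does that apply here?**

That concern arises when endosomes have been frozen at −80 °C. After thawing, they can assemble into irregular membranes that still bind particles but do not let them fuse. This is why stocks needed for several days belong at 4 °C, for up to two weeks. Her endosomes were used on the day of isolation and were never frozen, so that cause is absent. The smooth membranes and working vehicle control agree.

**3. What should she conclude and do next?**

She should take the ordinary reading, which is that the compound reduced fusion without affecting docking in this preparation. No storage test or adjustment is needed. She can proceed to a concentration series and replicate with independent isolations.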